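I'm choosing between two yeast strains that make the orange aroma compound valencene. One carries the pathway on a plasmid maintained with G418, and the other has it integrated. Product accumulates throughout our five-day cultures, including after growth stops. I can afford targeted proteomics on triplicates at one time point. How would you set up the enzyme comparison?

The standard mid-exponential harvest is reproducible, but it may come before your strains diverge. Plasmid expression can decline despite G418, and that decline could decide which strain produces more.

Run pilot growth curves, then harvest each strain as it enters stationary phase, before density drops. Match pH and, where resistance allows, antibiotic exposure. Compare summed pathway enzymes per microgram of soluble protein. This timing is borrowed from limited evidence in clostridia, so check the ranking against final valencene titers and let those settle any disagreement.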